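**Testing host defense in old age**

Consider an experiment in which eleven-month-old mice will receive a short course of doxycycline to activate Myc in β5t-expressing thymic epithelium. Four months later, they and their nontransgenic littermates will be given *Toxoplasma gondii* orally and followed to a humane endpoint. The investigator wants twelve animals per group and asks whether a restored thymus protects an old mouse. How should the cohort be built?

The cohort must be built around measured regrowth. After a two-week pulse, roughly one transgenic in three recovers near-youthful thymic cellularity. These animals survive the acute infection, although they become moribund later, while the others succumb like aged controls. A comparison of genotypes therefore understates the protection. Selecting by reporter does no better, since large and small thymi label alike.

Begin with uninfected induced mice and doxycycline-treated littermates. Image the upper thymus by ultrasound at 40 MHz and 6–8 mm depth, then count its cells and stain for the reporter, expecting about 60% of the epithelium to label. Define enlargement as more than 1.5 times mean aged-control cellularity, find the corresponding volume, and check how often that cutoff misclassifies a mouse.

Twelve responders call for at least 36 induced transgenics, and more if the pilot rate is below a third. Scan each before infection, which shrinks the thymus within days. Because regrowth is not randomized, whatever determines it might also influence survival. Plot four curves: enlarged transgenics, unenlarged transgenics, treated aged littermates and young controls.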